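# Sizing a shank to pierce a ganglion without buckling

Thin, chisel-tipped probes and shuttles often buckle or break on the intact sheath of excised feline dorsal root ganglia, even when the usual pinned-tip calculation predicts success. For silicon or diamond shanks 11–15 µm thick, 65 µm wide and 1.5 mm long, expect roughly a fifth to over half of slow insertions to fail, despite a calculated three- to fivefold margin over the force of successful insertions.

Tip slip or ganglion movement may remove sideways restraint, but this explanation is unproven. Alternatively, failed attempts may hit tougher spots. A stiffer shank helps either way.

The buckling load is P = π²EI/(KL)², where E is Young's modulus, I is the smallest second moment of area, and L is the unsupported length. With the base clamped, K is 0.7 for a pinned tip and 2 for the worst case, a free tip. Carrying the same load with a free tip takes about eight times the bending stiffness, or twice a rectangle's thickness.

- **For a new design,** start with K = 2 and make P at least about three times the penetration force F. Shanks this stiff enter reliably; the smallest adequate margin is not established.
- **To estimate F,** start from roughly 10–30 mN for shanks 65 µm wide and 15–50 µm thick, with thicker ones needing more. Measure it with a shank too stiff to buckle.
- **For a rectangle** of width w and smaller thickness t, I = wt³/12. With F = 25 mN and P = 75 mN, silicon (169 GPa) that is 1.5 mm long and 65 µm wide needs about 42 µm.
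- **If that is too bulky,** use a diamond T-section. At that length, an 11 × 65 µm plate with a 27.5 µm deep rib penetrates reliably. Withdraw it within five minutes in live cats, because breathing movements can break it.

To check a thinner shank, record force and video during about ten insertions into fresh tissue at realistic angles. If it bows well below its pinned-tip load, use K = 2. If it bows near that load, remeasure F with a stiffer shank and resize. If it always enters, confirm in other animals' tissue before keeping it.

The pinned-tip calculation does predict bench buckling loads, and thin shanks can pierce a secured silicone-on-agar phantom, but neither ensures success in ganglia. Whether the problem extends to nerve trunks, other species or live animals is not established. If you cannot run the check, design with K = 2 and about a threefold margin.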